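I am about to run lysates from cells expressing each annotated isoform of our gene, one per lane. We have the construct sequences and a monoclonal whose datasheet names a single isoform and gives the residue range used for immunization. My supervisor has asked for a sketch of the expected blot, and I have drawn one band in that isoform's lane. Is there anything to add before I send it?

You may need more bands, because other isoform names can denote the very same protein, and different proteins can retain part of the same variable tail. Retrieve that whole residue range and line it up against every translated construct. Draw solid bands for proteins containing all of it, dashed bands for those containing some, and none for those lacking it. Settle the dashed lanes by blotting tagged versions with both your monoclonal and an anti-tag antibody from another species. Overlapping signals mean recognition, while tag signal alone means that your antibody misses an expressed protein.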